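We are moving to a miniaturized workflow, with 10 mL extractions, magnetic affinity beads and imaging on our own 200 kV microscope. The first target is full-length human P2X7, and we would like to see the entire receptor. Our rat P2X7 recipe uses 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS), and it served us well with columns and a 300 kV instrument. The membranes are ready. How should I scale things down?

Ordinarily you would shrink the volumes and hold every concentration constant, but that would carry over too little CHS for the human receptor. You could get a reasonable map of the ectodomain and membrane helices with the cytoplasmic portion faint or absent, and you might wrongly blame the smaller microscope.

Extract in 40 mM DDM with about 17 mM CHS. Each 10 mL extraction takes 204 mg DDM and 103 mg CHS Tris salt. Prepare your own stock and sonicate it until dissolved, since 5:1 and 10:1 premixes fall well short of this sterol content. The extra CHS is needed only at solubilization, so wash the beads in Tris-buffered saline with 5% glycerol, 1 mM DDM and 0.2 mM CHS.

Put your first short collection through 3D classification, looking for otherwise matching classes with and without cytoplasmic density. If many particles lack it although the protein is intact on a gel, return to the CHS level. The 17 mM figure rests on qualitative observations, so judge your preparations by their share of complete particles.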